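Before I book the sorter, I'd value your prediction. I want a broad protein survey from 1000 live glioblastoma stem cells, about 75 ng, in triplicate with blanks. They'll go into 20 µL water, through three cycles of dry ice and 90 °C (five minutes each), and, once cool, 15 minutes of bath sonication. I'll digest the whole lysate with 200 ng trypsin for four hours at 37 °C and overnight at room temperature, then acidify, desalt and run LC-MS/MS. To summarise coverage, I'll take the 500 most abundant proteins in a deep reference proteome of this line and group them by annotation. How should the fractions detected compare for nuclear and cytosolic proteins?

I'd expect similar fractions, with most of the abundant proteins in both groups detected on a sensitive nanoflow system.

Plain water does make me wonder whether nuclear proteins would be left behind. But for that to happen, they'd have to stay inaccessible to trypsin or be thrown away in a pellet. Osmotic swelling, three rounds of freezing and heating to 90 °C, and sonication should break nuclei as well as plasma membranes, and denature their contents. You then digest the whole lysate, so chromatin and aggregates stay in the tube. Trypsin can release peptides from material that never fully dissolves, and you have more enzyme than sample by mass, working overnight.

Your comparison is also restricted to the top 500 proteins, where a modest difference in recovery will seldom turn a detection into a miss. The nuclear members will be things like histones, hnRNPs, nucleophosmin and lamins, which should show up alongside glycolytic enzymes and cytosolic chaperones. I'd book the sorter with the lysis as it stands.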